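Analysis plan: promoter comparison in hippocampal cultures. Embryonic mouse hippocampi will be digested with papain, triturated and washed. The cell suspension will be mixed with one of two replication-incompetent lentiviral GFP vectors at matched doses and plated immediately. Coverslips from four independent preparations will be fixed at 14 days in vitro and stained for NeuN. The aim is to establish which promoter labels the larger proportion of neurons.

We will calculate the GFP-positive fraction of NeuN-positive cells and compare promoters, paired by preparation. Restricted access can depress this fraction when vector is applied to established neurons, whose hyaluronan-rich matrix appears to exclude particles. Such cultures benefit from fresh hyaluronidase at 10–30 U/mL alongside the vector for at least two days. Here, exposure begins in a freshly dissociated suspension, before that matrix has accumulated, and age at fixation has no bearing on entry. Standard transduction is therefore appropriate, and the analysis requires no enzyme arm.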